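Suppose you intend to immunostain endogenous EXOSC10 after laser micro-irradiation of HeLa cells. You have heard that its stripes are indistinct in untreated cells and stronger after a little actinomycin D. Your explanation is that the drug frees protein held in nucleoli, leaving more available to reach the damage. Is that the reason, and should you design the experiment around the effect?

**Is the explanation right?**
It probably is. The drug does move EXOSC10 from nucleoli to nucleoplasm, and stripes do become more prominent. It might also promote recruitment by adding damage.

**Would more drug work better?**
A high dose works worse, because it inhibits RNA polymerase II and so impairs recruitment.

**What should you plan?**
Untreated stripes may be unscorable, so give 40 nM actinomycin D for 1 h before irradiation, alongside a vehicle dish. If it improves indistinct stripes without raising co-stained γH2AX, pretreat every group you compare.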